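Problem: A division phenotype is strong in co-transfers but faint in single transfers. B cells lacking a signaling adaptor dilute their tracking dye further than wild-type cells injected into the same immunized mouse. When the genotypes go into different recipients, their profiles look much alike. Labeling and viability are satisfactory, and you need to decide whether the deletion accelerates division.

The knockout may be slowing its wild-type partners, which widens even a control-corrected gap. Run knockout:reference and wild-type-littermate:reference transfers together, matching reference cells, allotypes, ratio, dose and immunization. Score the highly divided fraction of each population. Compare knockout with littermate cells, then compare the reference cells between the two mixes, calculating confidence intervals across mice. The first difference is the knockout's change under competition, and the second belongs to its neighbors. Evidence for neighbor effects is narrow, so confirm any shift in repeat experiments. Until then, claim only a relative advantage.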